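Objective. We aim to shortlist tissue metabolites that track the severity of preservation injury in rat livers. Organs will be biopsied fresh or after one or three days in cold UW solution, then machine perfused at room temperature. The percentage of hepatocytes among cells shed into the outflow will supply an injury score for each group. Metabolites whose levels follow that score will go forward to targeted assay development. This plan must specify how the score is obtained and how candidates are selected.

Choice of sample. The shortlist depends above all on which outflow supplies the score. In the first effluent, hepatocyte share is roughly eight times lower after three days of storage than after one. A score built on it would favor metabolites that peak at moderate injury and reject those that keep rising with damage. We will therefore score the perfusate accumulated during recirculation.

Perfusion. The first 100 ml will be diverted. We will then recirculate 400 ml of oxygenated, supplemented Williams Medium E through the portal vein for 3 hours at 21 °C, increasing pressure to 5 mmHg over 30 minutes under a flow ceiling of 25 ml/min. These settings will be adopted together, since it is the complete procedure that is known to order the groups.

Score. In a mixed sample of the final perfusate, whole, nucleated ASGR1-positive cells lacking leukocyte and endothelial markers will be counted as presumed hepatocytes and divided by all nucleated cells. We anticipate about zero for fresh livers, a sixth at one day and a half at three days. Total hepatocytes released will also be reported, because a fall in other shed cells contributes to the rising share.

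Check before screening. Our biopsy step is an addition to the procedure, so we will first compare the diverted and recirculated fractions from a few livers in each stored group, recording share, absolute count and aspartate aminotransferase. Screening will begin once the recirculated fraction places three-day livers above one-day livers.

Candidate selection. Moderately injured livers scatter widely, so the score will serve to order groups and will not be treated as a forecast for any one graft. Each metabolite will be tested for a consistent upward or downward trend across that order, with control of the false discovery rate. Those that pass will be ranked by effect size, and the strongest will advance to assay development.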